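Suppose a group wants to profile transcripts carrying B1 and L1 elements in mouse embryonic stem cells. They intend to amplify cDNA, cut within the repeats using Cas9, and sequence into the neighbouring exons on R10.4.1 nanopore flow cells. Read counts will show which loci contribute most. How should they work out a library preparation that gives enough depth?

Let the first 30 minutes of pore states from a dephosphorylation-only run choose the protocol, using an existing report if one is available.

The reasoning starts with how reads arise. Phosphatase suppresses ligation at old ends, Cas9 creates new ones, and output depends on how many pores are reading the adapted strands. With repeats in amplified human cDNA on R9.4.1, that scheme leaves a majority of pores occupied by adapter. Prior 3′ blocking nearly eliminates the occupancy, protease after cutting gives about fourfold more yield, and the combined early gain is around fortyfold. Neither benefit has been established for mouse repeats or R10.4.1, hence the check.

If adapter takes up a large share of pores, try the whole procedure first.

1. Block before cutting, so that only old ends are capped. Incubate 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of 1× TdT buffer for two hours at 37 °C. Heat for 20 minutes at 75 °C and bead-purify into 24 µL of water.
2. Add 3 µL each of Quick CIP and 10× CutSmart. Hold at 37 °C for 30 minutes, then 80 °C for five.
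3. Open the targets with 10 pmol of Cas9-guide complex for 15 minutes at 37 °C.
4. Add 1.5 µL of thermolabile protease (Qiagen 19155). Hold at 56 °C for 10 minutes, then 70 °C for 15.
5. Tail with 5 U Taq and 1 µL of 10 mM dATP for five minutes at 72 °C. Ligate adapters, then purify with 0.4× beads and Short Fragment Buffer.

If little adapter appears, blocking has little to fix. Omit it, pool barcoded aliquots made with and without protease in one run, and retain the digestion if it improves yield. The group should get that pore report before committing its main samples.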